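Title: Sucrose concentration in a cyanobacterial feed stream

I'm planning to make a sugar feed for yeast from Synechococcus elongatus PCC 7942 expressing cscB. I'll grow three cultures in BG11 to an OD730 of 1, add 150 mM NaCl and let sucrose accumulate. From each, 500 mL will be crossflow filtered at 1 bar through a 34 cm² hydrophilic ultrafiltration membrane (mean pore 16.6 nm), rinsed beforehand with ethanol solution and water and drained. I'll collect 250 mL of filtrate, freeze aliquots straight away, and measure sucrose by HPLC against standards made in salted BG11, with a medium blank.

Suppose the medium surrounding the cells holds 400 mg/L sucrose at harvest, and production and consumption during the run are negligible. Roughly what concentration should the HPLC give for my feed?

Sucrose is a neutral molecule about 1 nm across, so it passes with the water through 16.6 nm pores while the cells stay behind. Could the membrane or the cell layer hold some back? A deposit of cells and polysaccharide will slow the flow, but its gaps remain far too large to sieve a disaccharide, which takes something as tight as a nanofiltration membrane. Adsorption is also negligible. Your 250 mL of filtrate carries about 100 mg of sucrose, so even a 5% loss would require 5 mg to stick to a small hydrophilic membrane for which sucrose has very little affinity.

Collecting half the volume concentrates the cells roughly twofold, but leaves the sucrose concentration the same on both sides. A few millilitres of rinse water left after draining would dilute it by only around 1%, and your standards in salted BG11 account for the matrix.

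The HPLC should give about **400 mg/L sucrose**, or roughly 1.2 mM.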